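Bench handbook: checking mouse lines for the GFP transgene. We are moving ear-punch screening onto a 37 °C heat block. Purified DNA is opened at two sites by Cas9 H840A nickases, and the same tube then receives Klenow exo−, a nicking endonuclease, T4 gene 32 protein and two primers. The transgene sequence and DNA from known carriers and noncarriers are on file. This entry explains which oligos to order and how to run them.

1. Pick opposite-strand guides 100–250 bp apart, PAMs outward, so that priming runs inward.
2. Start each primer with a nicking-site tail, for repeated copying, followed by the flap's complement from protospacer position 16 to 1 (1 is PAM-distal). This segment's melting temperature (Tm) needs little tuning.
3. **Continue into the flanking duplex until this 3′ overhang alone has a nearest-neighbor Tm above 50 °C**, usually 15–25 bases. Klenow apparently stops at the opposite Cas9, so first-round strands can pair only with the other primer's overhang. Gene 32 protein weakens that duplex further. A primer with a good overall Tm can therefore give only linear copying.
4. Sketch both first-round strands, ending at the opposite protospacer's inner edge, to confirm that the remaining pairing passes. The cutoff is empirical, so try several overhang lengths if enzymes or temperature change.
5. Preincubate with loaded Cas9 for 15 minutes. Amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein, the level for genomic DNA.
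6. Probe the amplicon's middle, because primer dimers also form. Noncarrier and no-Cas9 tubes should stay negative.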